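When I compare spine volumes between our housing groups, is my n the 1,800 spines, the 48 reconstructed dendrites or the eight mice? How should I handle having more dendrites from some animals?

Your n is the eight mice, presumably four per group, because spines and dendrites are subsamples of the animal. If mice shared cages, the cage is strictly the experimental unit, and with one cage per condition you can't separate housing from cage effects.

I'd use a mixed model, which handles unequal sampling without discarding dendrites.

1. Log-transform the volumes, since they're usually right-skewed.
2. Fit housing as a fixed effect, with dendrites nested within mice as random effects. In R with lmerTest, use lmer(log(volume) ~ housing + (1 | mouse/dendrite)). Add cage if you have several shared cages per group.
3. Use Kenward-Roger degrees of freedom. Expect roughly six for housing, as hundreds would mean the nesting is wrong.
4. Back-transform the effect and report it as a ratio with its 95% confidence interval.

A simpler, equally defensible alternative is to average log volumes per dendrite, then per mouse, and run Welch's t-test on those eight values. Every animal then counts equally, and it's a good fallback if the model gives a singular fit. Avoid Mann-Whitney, which at four per group reaches significance only with complete separation.

Plot the mouse means over faint dendrite means and report all three counts. If the interval is wide, more mice will help far more than more spines.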